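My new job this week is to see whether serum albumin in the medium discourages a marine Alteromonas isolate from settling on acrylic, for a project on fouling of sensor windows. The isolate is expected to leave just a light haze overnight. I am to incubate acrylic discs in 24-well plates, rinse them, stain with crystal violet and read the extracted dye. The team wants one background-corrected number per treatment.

A light haze means little signal, so whatever I call background could decide the answer. I am also adding protein. That combination reminds me of PLL lectins with Photorhabdus laumondii TT01, where sterile medium plus protein ends up with more stain than culture plus protein. I cannot assume that carries over to albumin on acrylic, but a few extra discs will tell me.

I need four sets on the same plate, with at least three discs apiece. Two get bacteria, one with albumin and one with an equal volume of its buffer. The other two get sterile medium with those same additions. All will share the same incubation, rinses, staining and extraction.

The important moment comes before the spreadsheet does anything. I will set sterile albumin beside inoculated albumin, and sterile buffer beside inoculated buffer, all as raw absorbances. If either sterile set is plainly higher, it cannot be a component of the inoculated reading. Taking it away would leave negative fouling, and calling that zero would advertise a perfectly clean window. Worse, if the sterile albumin discs also outstain the sterile buffer discs, I would be taking more off the treated group and could recommend a protein that does nothing.

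What could I give the team then? I can take the raw mean of the albumin cultures minus the raw mean of the buffer cultures and attach an interval. That seems a fair way to ask whether staining changes, without my selling it as a truer measure of biomass. If the two agree, my wording will be "no detectable change in staining," since a slight effect could be lost in so light a film.

I will cut twelve discs per run and tell the team that, if the sterile discs come out darker, they will get the culture comparison with both sterile values listed next to it.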